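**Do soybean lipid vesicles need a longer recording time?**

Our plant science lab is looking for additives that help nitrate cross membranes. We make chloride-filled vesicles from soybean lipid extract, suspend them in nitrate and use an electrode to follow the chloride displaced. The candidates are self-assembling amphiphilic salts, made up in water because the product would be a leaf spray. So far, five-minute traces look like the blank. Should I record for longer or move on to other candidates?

**Accepted answer**

Try the same candidates from DMSO first. With this type of salt, an electrode can register efflux after delivery in DMSO and essentially none after delivery in water. Longer recordings would leave that possibility untested.

Make neat DMSO your standard screening solvent, at 5 mM compound. The volume to add is (mol%/100) × lipid concentration × sample volume / stock concentration, so 10 mol% in 5 mL of 0.5 mM lipid takes 50 µL. Put it directly into the stirring suspension. Before giving up, increase the volume, checking each level with DMSO alone to learn how much your soybean membranes tolerate.

Don't abandon the spray, though. Some of these amphiphiles work about as well from 95:5 water/ethanol as from DMSO when assayed by pH gradient. Why the two comparisons disagree is an open question, and other groups' results vary, so none of this is guaranteed for your lipids. Split one vesicle batch and run identical doses from DMSO, water, water/ethanol and your spray formulation, subtracting each blank. Give the stock solvent and concentration whenever you quote an activity.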